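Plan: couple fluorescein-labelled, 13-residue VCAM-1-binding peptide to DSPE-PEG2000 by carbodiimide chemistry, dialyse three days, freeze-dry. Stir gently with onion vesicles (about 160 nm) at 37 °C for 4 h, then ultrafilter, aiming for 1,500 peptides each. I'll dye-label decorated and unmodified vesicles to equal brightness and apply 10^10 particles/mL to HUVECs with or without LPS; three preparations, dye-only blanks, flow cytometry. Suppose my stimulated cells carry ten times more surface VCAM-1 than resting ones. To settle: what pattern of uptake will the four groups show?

A 160 nm vesicle has about 80,000 nm² of surface, so 1,500 peptides would sit roughly 7 nm apart and represent around 1% of outer-leaflet lipid. Insertion could in principle disrupt the membrane, aggregate vesicles or change their charge. However, this loading is well below the levels at which PEG-lipids break up bilayers, and PEG generally opposes aggregation. A modest charge shift could alter background uptake, but would do so in both cell states. It would need to favour stimulated cells severalfold to imitate targeting, which is unlikely.

Saturation or exhaustion could also flatten the comparison. The dose is about 17 pM in vesicles and 25 nM in peptide. Even if a tenth of the conjugate remained free, a few nanomolar monovalent peptide would compete poorly with multivalent particles. With a diffusion coefficient of roughly 4 µm²/s, a few thousand vesicles could reach each cell in four hours, around a tenth of those supplied. Stimulated cells plausibly carry on the order of 100,000 VCAM-1 molecules, so neither receptors nor bulk vesicles should run out, although delivery and internalisation may limit the gain.

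Fluorescein could add signal only to the decorated groups if it shared the tracking dye's channel. A spectrally separate dye, such as a far-red one, makes this negligible.

The expected pattern is clearly highest uptake for decorated vesicles on LPS-stimulated cells. Decorated vesicles on resting cells should be much lower, near or somewhat above unmodified vesicles. The two unmodified groups should show similar baseline uptake, perhaps slightly raised by LPS. The targeting advantage will probably be a few-fold rather than tenfold, because nonspecific uptake continues in every group. Evidence for targeting is a larger decorated-to-unmodified ratio in stimulated cells than in resting cells, with the flow signal counting both bound and internalised vesicles.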